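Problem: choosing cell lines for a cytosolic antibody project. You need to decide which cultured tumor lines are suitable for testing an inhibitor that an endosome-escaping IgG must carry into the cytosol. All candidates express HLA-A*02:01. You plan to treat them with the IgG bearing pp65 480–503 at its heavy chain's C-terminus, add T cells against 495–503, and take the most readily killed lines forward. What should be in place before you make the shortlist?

Most people would first subtract killing with the bare antibody and normalize to peptide-pulsed targets. Neither correction removes the main error. A fusion ending at residue 503 loads MHC-I from outside, so even lines lacking the antibody's receptor are killed. Your shortlist could include cells that the inhibitor will never enter.

1. Replace the reporter with pp65 480–516 before screening. Its native tail stops outside loading and makes presentation depend on delivery and processing. This matters more than any normalization.
2. Verify both flanks. Killing is strongest with about 13–16 downstream residues, and display disappears with tails under about seven. Preserve the 15 upstream residues, because the bare epitope attached to a linker also gives no display.
3. Screen each line with the new fusion, the bare antibody and free 495–503. The peptide confirms that the line can display the epitope and be killed.

This repair is proven for the pp65 epitope on HLA-A*02:01 in this IgG format. Should your panel require another allele, epitope or carrier, give that reporter 13 native tail residues and qualify it before screening.

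4. Hold HLA-matched cells at 4 °C for 3 hours with 4 µM fusion, carrier alone or minimal peptide. Keep them cold while staining for peptide–MHC.
5. Fix the assay if minimal peptide gives nothing. Change the tail if the fusion outstains the carrier.
6. If the peptide works and the fusion stays at carrier level, test it against an escape-deficient version at 37 °C, at the screening dose and with the killing readout. Clean staining can hide loading that T cells notice.
7. Accept the reporter if it alone signals. Redesign it if both versions signal, and examine delivery and processing if both are silent.

Shortlist the lines that the tailed reporter makes susceptible to killing.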